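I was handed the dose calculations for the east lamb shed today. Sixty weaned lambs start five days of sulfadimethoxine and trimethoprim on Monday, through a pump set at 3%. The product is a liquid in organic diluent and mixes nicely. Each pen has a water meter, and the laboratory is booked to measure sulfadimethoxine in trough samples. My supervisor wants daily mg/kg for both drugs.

I could scale trimethoprim from the label, but that describes the bottle. Troughs can receive only about 5% of the intended trimethoprim with sulfadimethoxine near target, even from fresh, uniform stock containing organic diluent. The evidence is limited, so I must measure our own delivery.

I'll request both assays on stock and several troughs, before renewals and 1, 4, 8 and 12 hours afterwards. Each daily dose will be that drug's mg/L times L/kg drunk, summed across intervals. Without a trimethoprim assay, I'll write "not determined".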